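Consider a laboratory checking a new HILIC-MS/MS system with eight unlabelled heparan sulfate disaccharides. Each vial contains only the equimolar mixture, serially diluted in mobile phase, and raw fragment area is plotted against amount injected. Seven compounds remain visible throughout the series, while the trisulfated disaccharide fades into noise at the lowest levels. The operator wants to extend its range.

Blaming internal standard background would misdirect this investigation. That problem arises when a constant spike of an analogue, such as ΔUA,2S-GlcNCOEt,6S, adds signal to the analyte it most resembles, ΔUA,2S-GlcNAc,6S. These vials contain no spike, and every component is diluted together, so ordinary troubleshooting applies. Inspect the trisulfated compound's spectrum for sulfate loss and adducts. Soften the source conditions if it is fragmenting, reduce sodium contamination if adducts dominate, and test for adsorption to vials or tubing. Then repeat the low standards to establish the new limit.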